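What if a genetic switch misses some of the cells it was built for?

Fly geneticists install an off switch, called GAL80, to spare certain neurons from an experiment. Some stay on regardless, probably because they make too little of it, and their effects get attributed to other cells. A tool's intended coverage, in any field, may exceed its real coverage.

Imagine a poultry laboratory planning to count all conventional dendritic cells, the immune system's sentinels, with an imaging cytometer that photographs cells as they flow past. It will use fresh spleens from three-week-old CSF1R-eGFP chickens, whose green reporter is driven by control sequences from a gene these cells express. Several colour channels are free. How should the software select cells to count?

Once again an engineered tool offers to define a population, and whatever it skips will be assigned elsewhere. Selecting green images would overlook dark dendritic cells just as fly workers overlook unsilenced neurons, making the sentinels seem scarcer than they are.

By ordinary flow cytometry, about one in five of these cells is dark or dim, despite bearing as much CSF1R protein on its surface as the rest. The reason is unknown, and a camera may miss a different share. The laboratory should therefore stain two identifying receptors, FLT3 and XCR1, and count the FLT3-high XCR1-positive cluster among all live single cells. Green fluorescence should be read last, against a non-transgenic bird, to describe cells already counted.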